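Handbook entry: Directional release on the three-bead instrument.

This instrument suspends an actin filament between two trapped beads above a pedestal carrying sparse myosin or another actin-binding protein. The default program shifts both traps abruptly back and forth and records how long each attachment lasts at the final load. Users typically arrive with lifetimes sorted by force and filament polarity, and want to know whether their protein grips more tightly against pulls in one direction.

Measure with slow ramps before assigning any asymmetry to the protein. An abrupt shift can load a bond at thousands of pN/s, and its later lifetime may depend on that history. Neither extra events nor discarding early releases repairs an altered bond.

1. Use the same preparation, so that loading is the only difference. Verify the conformation of any engineered fragment, since its design does not guarantee its binding state.
2. Park both traps and sweep the stage back and forth along the actin. Set combined stiffness times speed to 5–6 pN/s, such as 0.06 pN/nm at 90 nm/s, or 0.025 pN/nm at 225 nm/s for weak binders. This step matters most because it removes the spike.
3. Accept only attachments starting at zero net load. Rebinding before the dumbbell recenters gives a different history.
4. Fit lines to the final 200 ms before ruptures to obtain r(F). Compliant linkages make this loading rate force dependent and lower than programmed.
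5. Compute k(F) = r(F)p(F)/S(F) for each direction, where p is rupture-force probability density and S is the fraction still bound. This makes ruptures comparable with inverse lifetimes.
6. Bootstrap confidence intervals and compare the two force distributions by a Kolmogorov–Smirnov test, because sparse tails can mislead.
7. Ramp a protein known to be asymmetric, so that a null result means something.
8. Check low-force rates against unloaded fluorescence lifetimes as an independent reference, allowing that any vertical load may hasten release.
9. Overlay both protocols separately for each direction, since only one may be affected. If they differ, report protocol dependence and vary the shift's rise time.

The discrepancy is established for only one dynein fragment. The spike is its suspected cause, and no safe loading rate is known. Keep the default program where the protocols agree or sudden loading is your subject.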